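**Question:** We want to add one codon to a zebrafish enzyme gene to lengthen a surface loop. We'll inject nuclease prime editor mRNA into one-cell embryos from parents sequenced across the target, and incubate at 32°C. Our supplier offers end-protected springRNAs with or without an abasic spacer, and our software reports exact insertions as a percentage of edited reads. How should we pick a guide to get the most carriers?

**Best answer:** Most people would ask about polymorphisms under the guide, but your parental sequences let you design around those.

I'd look instead at that percentage, whose bottom line depends on the very thing you are choosing. When a treatment depletes the quantity you divide by, the result rises even if the quantity you want stands still. Long treatment with some inhibitors of the kinase AKT lowers total AKT protein, for unknown reasons, and so exaggerates phosphorylation expressed relative to that total.

Your edited reads are like total AKT. They include faulty products containing copied guide scaffold, which the spacer suppresses. Your software could therefore rank the spacer well ahead, and you would expect extra carriers with no extra exact alleles to supply them.

Despite its benefit in cultured human cells, the spacer gives no detectable increase in exact insertions in zebrafish embryos. A pegRNA with a short homology arm gives several times more than a springRNA, although the evidence covers few loci. Order one with about 13 nt of homology template after the scaffold, then the reverse complement of your codon, then a 10–13-nt primer-binding site. Sequence about ten individual embryos per candidate, and pick by exact reads divided by all reads.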